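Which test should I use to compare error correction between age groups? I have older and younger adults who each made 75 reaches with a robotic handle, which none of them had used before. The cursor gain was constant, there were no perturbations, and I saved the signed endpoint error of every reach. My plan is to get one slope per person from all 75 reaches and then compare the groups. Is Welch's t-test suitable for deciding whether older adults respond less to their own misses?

Best answer: Welch's test is reasonable, but the slopes going into it need fixing. Your participants spent their opening reaches working out the gain, and those big errors in one direction depress a slope-based rate. If older adults began further off, you could find an age effect even with identical correction later on.

Select trials separately for everyone. Compute a bisquare robust mean of the final ten errors and its 95% interval width, 2·t(0.975, n−1)·SE, where n counts the trials. Repeat with eleven, twelve and so on, up to 75. Take the stretch with the smallest width, and robustly fit e[t+1] − e[t] = b0 + b1·e[t] there. Compare the groups on −b1, reporting individual intervals and trial ranges as well.

Look at each stretch to confirm that it is reasonably long, level and close to zero, and say how many people per group never settled. This selection rule rests largely on simulation, so see whether your conclusion survives later starting points. Also compare against shuffled errors before claiming "less correction", since independent noise produces a rate near one.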